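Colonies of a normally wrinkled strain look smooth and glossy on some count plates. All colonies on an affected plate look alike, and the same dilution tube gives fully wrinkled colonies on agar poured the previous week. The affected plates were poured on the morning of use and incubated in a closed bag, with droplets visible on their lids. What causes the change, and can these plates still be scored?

The likeliest cause is a wet agar surface. Freshly poured plates carry extra water, and the closed bag kept it in, as the droplets show. Wrinkling depends on matrix-bound cells building up mechanical stress as the colony grows, and on wet agar in humid air, colonies can stay hydrated and spread smoothly. A genetic change is very unlikely, since every colony is affected and the same tube gives wrinkled colonies on older plates.

Whether you can score them depends on what you need:

- Total counts are usable if colonies are discrete, evenly distributed and within your normal counting range, typically 30 to 300. Check that they agree with counts from the older plates.
- Plates with merged colonies, streaks or drip tracks should be excluded, because surface water can both join colonies and seed new ones.
- Morphotype counts aren't reliable, because you can't distinguish a true smooth variant from a wrinkled type that failed to wrinkle.

To confirm the cause, restreak a few glossy colonies onto properly dried agar, where they should wrinkle again. Include a dried spare from the suspect batch if you have one. If colonies stay smooth only on that batch, check its recipe and agar concentration. Another day out of the bag may bring out some wrinkling on the original plates, but I'd still replate for morphology. Bear in mind that proportions can shift in a stored dilution, so use a frozen sample or repeat the sampling if exact frequencies matter.

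Next time, pour a consistent volume, about 25 mL per 90 mm dish, and leave the plates at room temperature for two days before use. For same-day plates, dry them with the lids off in a laminar flow hood for about 30 minutes, until no surface moisture remains. Let the inoculum soak in fully, then incubate inverted, unbagged or with the bag open. Score at a fixed time, with known wrinkled and smooth controls on each batch.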